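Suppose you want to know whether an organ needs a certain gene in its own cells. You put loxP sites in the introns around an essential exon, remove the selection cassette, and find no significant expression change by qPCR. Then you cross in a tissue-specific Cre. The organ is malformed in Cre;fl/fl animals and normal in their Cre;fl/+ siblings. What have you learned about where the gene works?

So far, you cannot say where it works. Only your mutants lack an untouched copy, and they lack it everywhere. Intronic insertions can nearly abolish protein production while leaving RNA for your primers to find, so Cre might account for none of the malformation. We don't know how common that is.

The animal that decides the matter is fl/fl without Cre. Score it beside wild type and both Cre groups at the same stage. Before the tissue is lost, stain neighboring sections for RNA and protein, using an antibody that distinguishes paralogs. RNA without protein implicates the allele. Look for known null defects elsewhere, too, and see whether Cre-free heterozygous parents produce one quarter homozygotes. If weanlings fall short, genotype embryos.

If that animal has normal protein and anatomy, you can argue for a requirement in the Cre lineage, mapped with a reporter. If it is partly affected, Cre explains only the excess. If it matches your mutant, you have a constitutive hypomorph, and locating the requirement takes another allele or tissue-specific rescue.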